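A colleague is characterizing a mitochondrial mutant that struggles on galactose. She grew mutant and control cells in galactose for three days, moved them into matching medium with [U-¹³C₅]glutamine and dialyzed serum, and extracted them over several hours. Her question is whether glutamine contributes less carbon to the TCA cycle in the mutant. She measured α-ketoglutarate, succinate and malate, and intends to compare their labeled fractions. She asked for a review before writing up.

Her design fits the question. Glutamine disappoints in galactose cultures when the target is serine synthesis, because little of its carbon reaches 3-phosphoglycerate. A 10–30 minute spike of labeled glucose is the remedy in that case. Her targets are TCA intermediates, which glutamine labels readily through glutamate, so the weak precursor signal is not an issue. She should keep her tracer, correct for natural abundance and check that intracellular glutamine is similarly enriched in both lines. She can then compare M+5 α-ketoglutarate, M+4 succinate and M+4 malate as planned.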